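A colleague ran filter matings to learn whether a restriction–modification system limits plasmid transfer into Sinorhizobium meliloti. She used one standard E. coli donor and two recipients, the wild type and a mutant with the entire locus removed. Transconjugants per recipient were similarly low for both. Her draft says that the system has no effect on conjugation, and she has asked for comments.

Transfer frequencies reflect all of a recipient's barriers together, and deleting a methyltransferase can raise a new one by derepressing a methylation-dependent nuclease. Her mutant may have traded barriers. She should inactivate just the endonuclease and, using unprotected plasmid, divide that recipient's transfer frequency by the wild type's. She should also mate the whole-locus mutant with matched methylating and methylation-deficient donors, with its methyltransferase restored or an empty vector present. Poor transfer from the methylating donor, relieved by restoration, would support a trade. Until then, the system's effect remains undetermined.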